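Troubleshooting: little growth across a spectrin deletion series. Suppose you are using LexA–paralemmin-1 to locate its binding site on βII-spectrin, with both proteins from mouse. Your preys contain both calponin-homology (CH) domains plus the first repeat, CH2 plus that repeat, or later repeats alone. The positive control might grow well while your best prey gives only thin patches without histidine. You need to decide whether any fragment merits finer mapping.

This pattern arises when cuts between domains leave a signal-suppressing element in the prey. Spectrin 1–411 gives no signal with paralemmin-1, and 169–411, lacking CH1, gives a weak one. Also removing the first helix of CH2 gives a strong signal. The helix may help hide the binding site, although the cause is unsettled.

To correct the panel, clone 185–411 and run it beside 169–411. Keep their far ends identical, because the helix's effect depends on the rest of the construct: 169–308 retains it yet gives a partial signal. Pair each prey with the bait and with empty bait vector, and blot for prey levels. To separate weak from strong growth, spot on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole.

If the cut prey grows with empty vector, discard it. If 169–411 is scarce, correct its expression before attributing the difference to inhibition. When 185–411 is strong and specific at a similar level, use it for finer mapping and seek confirmation with intact spectrin.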